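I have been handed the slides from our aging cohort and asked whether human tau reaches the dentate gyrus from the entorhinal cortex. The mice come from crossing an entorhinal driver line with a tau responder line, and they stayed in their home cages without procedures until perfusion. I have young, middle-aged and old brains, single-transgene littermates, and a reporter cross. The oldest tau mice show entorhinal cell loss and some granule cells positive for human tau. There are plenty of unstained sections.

I should run the standard age-series count and check where the transgene is expressed. Cell loss alongside downstream tau would worry me if the gene had arrived by AAV, because dying terminals might release vector into the dentate gyrus, and a reporter in healthy axons would never reveal it. But these animals got their transgenes through breeding and were never injected. With no particles to escape, I have no use for a vector dose series or a co-injection group.

First, I'll code the slides and select equally spaced sections at matching levels, so that knowing the ages cannot influence my scoring.

Second, I'll stain for human tau together with a granule cell marker. The driver-only littermates will set antibody background, and the responder-only littermates will show any expression that occurs without the driver.

Third, I'll count positive cell bodies in confocal stacks, taking care to exclude fibers passing over them. Each mouse gets one value, calculated as 100 × positive granule cells / granule cells examined.

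Fourth, I'll make the routine specificity check for a transgenic line. Drivers can be active outside their advertised region, so I'll inspect the reporter cross and combine tau staining with in situ hybridization for human tau RNA. Entorhinal neurons on the same slide will show whether the probe works.

Fifth, I'll count layer II neurons against age-matched littermates to describe how far the disease has progressed. Both hemispheres express the transgene, so the opposite side cannot serve as my reference.

Finally, I'll compare ages and genotypes, plotting every animal. If positive granule cells accumulate with age, exceed the littermate background and lack transgene RNA, I'll report that the findings support transfer of tau protein from the entorhinal projection.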